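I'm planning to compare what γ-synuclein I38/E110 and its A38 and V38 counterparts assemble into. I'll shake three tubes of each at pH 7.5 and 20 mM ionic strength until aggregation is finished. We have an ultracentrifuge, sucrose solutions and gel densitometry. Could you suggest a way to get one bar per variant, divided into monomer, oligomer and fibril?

Most people would put each whole reaction on sucrose and call the bottom band fibril. That inflates the I38/E110 fibril bar. Around a third of that protein won't pellet in buffer, and it includes oligomers that land in 50% sucrose alongside the fibrils. High density is one hunch, though I could also believe that size and shape do it on a long run.

Save some of each reaction, then spin the rest in buffer for 30 minutes at 100,000g. Measure the proportion left in solution, s. Put that supernatant straight onto 10–50% sucrose steps for 4 hours at 113,000g, next to monomer and fibril standards. Quantify every fraction, check recovery, and find the proportion in the monomer zone, m.

I'd plot s × m as monomer, s × (1 − m) as oligomer and 1 − s as pelletable aggregate. I wouldn't rule out bits of broken fibril in the supernatant's bottom band, so look by negative-stain EM and revisit the first spin if you see any. For comparable bars, take all three variants through both spins.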